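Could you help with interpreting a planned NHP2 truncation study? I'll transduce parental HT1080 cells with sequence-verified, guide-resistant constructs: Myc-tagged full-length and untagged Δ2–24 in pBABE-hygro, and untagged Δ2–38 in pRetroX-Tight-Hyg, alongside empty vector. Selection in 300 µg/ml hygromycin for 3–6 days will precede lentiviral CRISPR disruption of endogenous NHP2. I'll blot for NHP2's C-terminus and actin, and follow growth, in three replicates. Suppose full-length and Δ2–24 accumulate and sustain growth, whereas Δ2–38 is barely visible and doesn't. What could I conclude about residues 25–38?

The tempting reading is that residues 25–38 stabilise NHP2, but that requires Δ2–38 to have been made at a comparable rate, and it is the only construct in a different vector. pBABE expresses its insert constitutively from the viral LTR. pRetroX-Tight uses a tetracycline-responsive promoter that needs a separately supplied transactivator, either tTA or rtTA with doxycycline. Parental HT1080 cells have neither, so you should expect only slight leaky transcription, and adding doxycycline alone wouldn't help.

Your controls would all miss this. Hygromycin resistance comes from a separate constitutive promoter, so the cells will survive selection with the insert nearly silent. Sequencing confirms the insert, actin confirms loading, and the two successful rescues validate only pBABE. Once CRISPR removes the essential endogenous protein, the Δ2–38 cells will behave like empty vector in every replicate. The gap between basal and induced expression is commonly a hundredfold or more, easily enough to explain the whole result even if the truncated protein is perfectly stable and functional.

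You could therefore conclude that residues 2–24 are dispensable for accumulation and growth under these conditions, but nothing yet about residues 25–38. They may matter, but this design would give the same result either way. Move Δ2–38 into pBABE-hygro, ideally alongside untagged full-length NHP2, and confirm comparable transgene mRNA with construct-specific RT-qPCR before the knockout. If the protein is still scarce and fails to rescue despite normal mRNA, you can say that removing 25–38 in addition to 2–24 impairs accumulation, and a cycloheximide chase or proteasome inhibition would then test whether degradation is responsible.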